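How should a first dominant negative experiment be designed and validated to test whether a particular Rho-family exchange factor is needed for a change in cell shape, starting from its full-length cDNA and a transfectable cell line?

I would make a catalytically impaired version of the exchange factor, test whether it blocks the shape change, and confirm the result by depletion. The mutant should compete with the endogenous protein for partners and docking sites, but being inactive does not guarantee that it will be dominant negative.

Assuming a Dbl-family protein, use a published inactivating mutation or align the DH domain with Tiam1 or Trio and change one or two conserved GTPase-contacting residues to alanine. Keep everything else intact to preserve targeting. A dead DH domain on its own can even raise Cdc42 activity, apparently by freeing endogenous exchange factors from inhibition by myosin II. This may not hold in your cells, so check any such fragment against tag alone by pulldown. A DH deletion is a reasonable alternative if the residues are unclear, while DOCK proteins need changes in DHR2. Avoid relying on Rac1 T17N or RhoA T19N, which sequester many exchange factors.

Clone mutant and wild type into the same fluorescently tagged vector, sequence both, and check size and localisation. Compare them with tag alone, starting with 0.1, 0.25 and 0.5 µg per well of a 24-well plate at constant total DNA. After 18 to 24 hours, trigger the shape change, fix in 4% formaldehyde and stain with phalloidin. Score one predefined measure blind in 50 to 100 cells per condition, in at least three independent experiments. Compare cells of similar brightness, and use untransfected neighbours as internal controls.

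Check that the mutant reduces stimulus-induced GTPase activation, using PAK-PBD pulldowns for Rac or Cdc42 and rhotekin-RBD for RhoA. Find the activation peak first, as it often passes within minutes. If transfection is inefficient, cotransfect tagged GTPase so that untransfected cells do not mask inhibition. A stimulus acting through another exchange factor should still work, and extra wild-type protein should relieve the block.

Finally, confirm that your cells express the endogenous protein and deplete it with two independent siRNAs or CRISPR. Rescue by resistant wild type, but not your mutant, is the strongest evidence that exchange activity is needed. Do this even if the dominant negative has no effect, since it may simply compete poorly.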